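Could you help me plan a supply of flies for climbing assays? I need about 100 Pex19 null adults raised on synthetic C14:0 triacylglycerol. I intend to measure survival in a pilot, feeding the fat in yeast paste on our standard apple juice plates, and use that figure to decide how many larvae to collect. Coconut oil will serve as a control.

This fat improves Pex19 survival when the agar lacks nipagin, but the antifungal in standard plates hides the benefit. Your pilot would therefore measure an unrescued yield, while coconut oil would work and raise no alarm.

Run it on fresh nipagin-free plates, starting at 5% fat. Keep the oil, and include unsupplemented mutants and healthy flies on matching diets to confirm rescue and detect harm. Divide 100 by the supplemented mutants' surviving fraction, add a margin, and rear that many larvae on the same nipagin-free recipe.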